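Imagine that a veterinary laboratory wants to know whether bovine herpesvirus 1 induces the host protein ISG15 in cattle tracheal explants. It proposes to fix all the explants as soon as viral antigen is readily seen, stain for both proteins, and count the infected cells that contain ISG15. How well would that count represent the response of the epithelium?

At time t, let I(t) be the number of responding cells with viral antigen and U(t) the number without it. The full response is R(t) = I(t) + U(t). The proposal measures only I at one early time. That represents the response only if U is small and R has already risen, and viral staining guarantees neither.

Both conditions fail for APOBEC3 in human ureter cultures infected with BK polyomavirus. At day 14, antigen is widespread while R is near zero. At about day 21, the time to fix that tissue, R is large and consists mostly of antigen-negative neighbours of extruding cells. My own suspicion is that interferon is released only after damage and acts close by.

Those dates cannot be assumed for another virus, tissue and protein, so R must be followed over time. Fix infected and mock explants at intervals from the first antigen staining into visible epithelial damage. Co-label them, include a positive control, and count both I and U around the foci. The laboratory should run this series on one animal's trachea and choose its harvest time from the sum.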